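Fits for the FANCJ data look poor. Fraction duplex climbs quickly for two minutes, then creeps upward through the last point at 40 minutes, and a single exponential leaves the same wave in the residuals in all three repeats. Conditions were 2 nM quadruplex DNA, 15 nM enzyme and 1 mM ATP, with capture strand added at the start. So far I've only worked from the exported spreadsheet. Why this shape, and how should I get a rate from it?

You have two kinetic phases, most likely because FANCJ rapidly unwinds one form of the substrate while another reacts slowly. Look at the original gel images before refitting, since a fraction duplex column hides extra bands, material in the wells and saturated pixels.

I would consider these causes, in order:

1. The substrate is a mixture of folds or multimers, which all give the same duplex. Look for several bands in the starting material, where multimers usually run slowest. Plot each as a fraction of the whole lane over time, with and without enzyme, to see which supplies each phase. If it is a mixture, reanneal at lower concentration or gel-purify the intended species. A single band does not exclude different folds.

2. The creep is capture strand invading without help. If a control without ATP rises at a similar rate, relative to the substrate remaining, the slow phase is background. Reduce the capture strand and fix the slow rate from that control.

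3. The reaction is running down. FANCJ may lose activity, become tied up on capture strand or deplete the ATP. Split a reaction at ten minutes and add fresh enzyme, ATP or buffer. A second burst with enzyme calls for less capture strand and 0.1 mg/mL BSA, while rescue by ATP calls for a regenerating system. No response to either favours the first two causes.

For the existing data, fit F(t) = F0 + A1(1 − exp(−k1t)) + A2(1 − exp(−k2t)), fixing F0 at the measured zero and keeping the total at or below one. Fit each repeat separately, check that the wave disappears, and report both rates and amplitudes as means with standard deviations. If the creep never bends towards a plateau, k2 is poorly defined, so use one exponential plus a straight line.

The number you probably want is k1, reported as an observed rate constant at 15 nM enzyme, provided your intended species supplies the fast phase. With several substrate bands, fit each declining fraction to f(t) = c + A·exp(−kt) and report its apparent rate and starting abundance. The fast phase needs five or six points within the rise, so next time sample at 10, 20, 30, 45, 60, 90 and 120 seconds. If the fit remains unstable, compare initial slopes from the earliest points.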